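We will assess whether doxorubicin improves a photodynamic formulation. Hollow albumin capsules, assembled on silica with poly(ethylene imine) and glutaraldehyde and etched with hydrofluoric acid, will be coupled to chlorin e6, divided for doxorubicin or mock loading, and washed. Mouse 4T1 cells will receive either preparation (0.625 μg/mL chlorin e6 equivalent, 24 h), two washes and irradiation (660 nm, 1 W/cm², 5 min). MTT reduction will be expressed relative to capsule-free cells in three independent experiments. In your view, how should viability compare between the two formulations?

Illuminated chlorin e6 generates singlet oxygen, while doxorubicin adds a separate injury through DNA intercalation and topoisomerase II poisoning. The carrier could contribute some toxicity, but it would have to kill most cells to obscure this comparison. That is unlikely, because washing removes free fluoride and glutaraldehyde, the poly(ethylene imine) is crosslinked, and roughly 1 μM chlorin e6 requires little carrier. Both preparations also come from one batch and deliver the same carrier dose, so any background toxicity is shared.

The doxorubicin-loaded capsules should therefore give lower viability than the mock-loaded capsules. The size of the gap will depend on drug loading and release, and on how many cells survive the photodynamic treatment.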